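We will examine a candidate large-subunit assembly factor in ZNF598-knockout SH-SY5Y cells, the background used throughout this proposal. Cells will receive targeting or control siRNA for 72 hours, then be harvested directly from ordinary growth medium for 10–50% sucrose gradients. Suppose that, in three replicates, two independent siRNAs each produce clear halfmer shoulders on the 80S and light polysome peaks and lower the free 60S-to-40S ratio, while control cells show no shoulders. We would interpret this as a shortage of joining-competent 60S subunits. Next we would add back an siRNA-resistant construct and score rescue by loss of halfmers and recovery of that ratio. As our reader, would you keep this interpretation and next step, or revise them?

A halfmer is an mRNA carrying an extra small subunit that has not yet been joined by a large one, so I need to ask what else here could produce that shape. The knockout comes first. ZNF598 recognises collided ribosomes, and its loss lets ribosomes continue through stalls that would otherwise trigger quality control. That concerns elongating 80S ribosomes, though, and offers no obvious route to stranded 40S subunits. The controls share the knockout and have no shoulders, so the background alone is not making them.

Then there is the siRNA, which can silence unintended transcripts, and its delivery, which can stress cells. The control covers delivery, and two independent sequences make a shared off-target effect unlikely. General stress would tend to reduce initiation and collapse polysomes into 80S, rather than selectively deplete free 60S. Seventy-two hours is reasonable for diluting existing subunits, and harvesting from ordinary medium introduces no starvation or recovery period.

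I also wonder about the gradient itself. Magnesium and salt affect subunit association, and any cycloheximide used at harvest can encourage halfmers, but these conditions would apply to the controls too. Simple dissociation would release both subunits together. A defective joining factor could give shoulders, yet it should leave free 60S plentiful, whereas here the ratio falls. The two observations therefore support each other.

The wording does not overreach, either. A shortage of joining-competent 60S leaves open which step of production or maturation fails. The resistant construct tests whether loss of this protein is responsible, and scoring both shoulders and ratio asks it to reverse precisely the defect observed.

I would keep both the interpretation and the next step. I am confident that these profiles would indicate a shortage of joining-competent 60S subunits in these cells. Proceed with the siRNA-resistant add-back, scored by loss of halfmers and recovery of the 60S-to-40S ratio.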